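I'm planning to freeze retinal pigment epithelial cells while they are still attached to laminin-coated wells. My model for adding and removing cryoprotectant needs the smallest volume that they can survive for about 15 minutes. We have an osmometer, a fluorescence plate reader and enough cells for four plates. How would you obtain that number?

You want a limit on volume, but can only reach it by adding some chemical. A threshold found that way may reflect the chemical as well as the water loss. If your chosen solute adds injury, you will design needlessly slow steps, and if it is unusually gentle, you may approve harmful ones.

Sugar looks like the neutral choice, yet endothelial monolayers can fare worse in sucrose than in NaCl of equal nominal osmolality. Even there reports conflict, so for your epithelium this is only a suspicion to check.

Make matched sucrose and NaCl series in buffered saline with calcium and magnesium, covering 500 to 4000 mOsm/kg, and verify them on your osmometer. Expose for 15 minutes, and compare resazurin signals before and 24 hours after, relative to washed isotonic controls. Pick an osmolality below the first appreciable fall in either curve. Divide isotonic osmolality by it to get your minimum relative osmotically active volume.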